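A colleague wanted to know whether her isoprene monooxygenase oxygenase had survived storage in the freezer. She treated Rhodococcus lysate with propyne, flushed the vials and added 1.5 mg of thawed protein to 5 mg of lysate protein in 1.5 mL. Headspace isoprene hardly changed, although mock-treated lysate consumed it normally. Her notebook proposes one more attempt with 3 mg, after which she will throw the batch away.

Answering a weak signal with more enzyme is the usual move, but here it can suppress the rate further. Excess oxygenase probably sequesters the lysate's scarce coupling protein and other partners. She is already at 0.3 mg per mg of lysate protein, and 0.25 can make active material appear dead.

She should repeat at 0.1 mg per mg, which is 0.5 mg, alongside 0.125, 0.25 and 1 mg, with the lysate unchanged. That ratio is thinly supported, so the series is essential. The controls are buffer, inhibited lysate, and mock-treated lysate with and without 1 mg of oxygenase. The last pair will expose inhibition by her preparation.

With about 200 ppmv isoprene at 30 °C, she should start with NADH and sample every 3 minutes for 15 minutes. Within the proportional range, apparent specific activity is (rescued rate − inhibited rate) / mg added.

If the traces stay flat, she should try less enzyme or add equimolar ferredoxin and coupling protein, then check iron content and the γ subunit before discarding anything.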